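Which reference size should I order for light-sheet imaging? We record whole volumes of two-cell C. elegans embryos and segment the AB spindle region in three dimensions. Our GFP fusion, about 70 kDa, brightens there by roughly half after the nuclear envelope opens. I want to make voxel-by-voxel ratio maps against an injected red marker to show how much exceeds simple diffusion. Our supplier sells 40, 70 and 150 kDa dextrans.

Choose a different polymer first, and order nonreactive rhodamine-labeled polyethylene glycol (PEG). Dextrans accumulate in the worm embryo's spindle region, with similar timing across sizes. That happens in the specimen, so better sectioning cannot remove it. If dextran also brightened by half, your maps would show no enrichment.

Try 20–40 kDa PEG, inject the gonad, and allow at least three hours. With tracer alone, confirm that the intact AB nucleus excludes it and that its spindle-to-cytoplasm ratio settles near one after breakdown. Compare that plateau with free GFP in other embryos. A clear overshoot means trying another dye or polymer. These checks matter because the evidence favoring PEG is thin, and both the size and the ratio correction are reasoned suggestions.

For the maps, subtract background, mask centrosomes, and divide each channel by its concurrent cytoplasmic mean. Once PEG has plateaued, divide normalized green by normalized red. Show the green map too, since the two should look similar. Values above one indicate more than passive entry, though they do not prove specific binding.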